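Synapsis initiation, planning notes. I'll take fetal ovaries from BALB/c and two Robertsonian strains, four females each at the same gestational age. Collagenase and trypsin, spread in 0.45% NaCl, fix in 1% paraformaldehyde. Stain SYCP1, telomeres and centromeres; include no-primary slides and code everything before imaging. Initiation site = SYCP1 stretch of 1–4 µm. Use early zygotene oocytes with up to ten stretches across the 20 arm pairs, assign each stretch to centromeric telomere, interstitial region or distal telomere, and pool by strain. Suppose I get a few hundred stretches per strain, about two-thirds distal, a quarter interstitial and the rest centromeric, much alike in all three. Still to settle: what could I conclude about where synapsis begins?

Your stain shows where SYCP1 has assembled by the time of fixation, so a short stretch marks initiation plus some growth. A stretch that began internally could have reached a telomere, and 4 µm is a sizeable part of an arm roughly 10 µm long. If there were no regional preference, though, growth would bring stretches to both ends about equally. You would have about 67% distal against 8% centromeric, an eightfold difference. Growth limits your resolution, but is unlikely to create that asymmetry.

Clustered telomeres could also lie beside unrelated stretches and mimic terminal starts. Chance contact should involve both kinds of end, however, and your centromere stain distinguishes them. To turn equal use into eight to one, you would have to misread nearly four-fifths of the centromeric stretches as distal, which is implausible with decent staining.

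Pooling gives more weight to oocytes with many stretches, which may be further into synapsis. But ten stretches involve at most half the arm pairs, and the length limit excludes extensively synapsed segments. Later starts would have to differ sharply from the first ones to manufacture this preference, and using up favoured distal sites would tend to dilute it. Comparing oocytes with one to three stretches against the rest would show any drift, but I wouldn't expect the ranking to change.

You could conclude that early synapsis in these oocytes begins mainly at or near the distal ends, with a substantial interstitial minority and few starts near centromeres. The similar pattern in all three strains suggests that these Robertsonian fusions do not greatly alter that preference. I would say "distal region", since the stretches locate initiation only to within a few micrometres, and present the fractions as shares of early SYCP1 stretches.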